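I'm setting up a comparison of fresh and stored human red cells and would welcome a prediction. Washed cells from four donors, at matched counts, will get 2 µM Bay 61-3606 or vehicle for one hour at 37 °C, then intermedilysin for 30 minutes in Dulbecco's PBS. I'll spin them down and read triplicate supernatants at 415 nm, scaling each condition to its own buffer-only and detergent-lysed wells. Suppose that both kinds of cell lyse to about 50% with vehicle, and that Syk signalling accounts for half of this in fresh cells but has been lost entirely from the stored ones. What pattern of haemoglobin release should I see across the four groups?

You should see haemoglobin release fall only in the fresh cells given Bay 61-3606. Fresh cells should give about 50% with vehicle and about 25% with inhibitor, while stored cells should give about 50% with either. The 25% assumes essentially complete Syk inhibition, which is a reasonable expectation after an hour at 2 µM. Partial inhibition would leave that group somewhat higher.

In fresh cells, half of the 50% lysis depends on Syk, so blocking it removes about 25 percentage points. The remainder reflects intermedilysin binding CD59 and forming pores without help from that pathway. In stored cells there is no Syk contribution left to remove. Since they still reach 50% with vehicle, their Syk-independent lysis must be correspondingly greater, and the inhibitor should leave it alone.

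Stored cells tend to leak more haemoglobin spontaneously and may carry a little less per cell, which could distort a comparison of raw absorbances. Your design takes care of this. Washing removes haemoglobin released during storage, each condition's buffer-only wells account for leakage during the assay, and its detergent wells set the appropriate maximum. Any small absorbance from the inhibitor at 415 nm is subtracted in the same way. Working near 50% lysis also puts you on the responsive part of the curve, so the lack of protection in stored cells would not be a ceiling effect.

Average the triplicates, calculate the vehicle minus inhibitor difference for each donor, and compare those differences between fresh and stored cells, with the four donors as your replicates. Expect about 25 percentage points of protection in fresh cells and about zero in stored cells. The two vehicle groups will look alike, and the loss of Syk signalling will show up as the stored cells' failure to respond to the inhibitor.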